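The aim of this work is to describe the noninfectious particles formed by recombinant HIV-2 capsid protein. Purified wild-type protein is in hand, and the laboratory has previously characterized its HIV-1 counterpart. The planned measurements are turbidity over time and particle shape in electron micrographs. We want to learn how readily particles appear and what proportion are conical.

The anion governs whether HIV-2 capsid protein assembles: 1 M glutamate acts within minutes, while NaCl fails even at 3 M with inositol hexakisphosphate (IP6). We will therefore hold 200 µM protein at 37 °C for one hour in 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6. Reactions will be at pH 7.0 for cones and tubes, because the acidity used for HIV-1 cones produces mostly HIV-2 spheres. As reports from different groups conflict, we will include a NaCl control and verify both outcomes microscopically.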